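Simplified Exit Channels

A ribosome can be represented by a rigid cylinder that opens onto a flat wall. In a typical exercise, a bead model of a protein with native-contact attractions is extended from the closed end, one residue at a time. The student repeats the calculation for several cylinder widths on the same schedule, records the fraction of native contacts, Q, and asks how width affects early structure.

The shared schedule deserves attention, because chains may clear different cylinders at different speeds. When beads arrive faster than they diffuse away, they apparently crowd, raising Q in a way that could mimic stabilization by confinement. Growth must therefore allow for transport, even when folding follows release. For each width, compare mean Q at every length against runs ten times slower, using 30 to 50 independent trajectories apiece. Keep the shortest interval that agrees within uncertainty. The effect is sparsely documented, so no interval can be presumed safe.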